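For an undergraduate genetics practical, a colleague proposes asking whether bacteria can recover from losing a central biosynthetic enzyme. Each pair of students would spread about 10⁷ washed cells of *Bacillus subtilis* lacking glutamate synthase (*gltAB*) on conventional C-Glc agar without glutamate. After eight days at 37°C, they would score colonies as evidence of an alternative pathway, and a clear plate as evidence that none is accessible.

Change the agar, or the class will reach the wrong answer. This mutant can bypass its defect through aspartase, but with that inoculum the conventional 25 mM ammonium sulphate leaves the plates clear. Suppressors emerge when ammonium is increased, and are most numerous when urea accompanies it. A clear plate therefore speaks only for the recipe and number of cells tested. Keep the proposed inoculum, temperature and duration, and have the students select on C-Glc made up to 134 mM ammonium sulphate and 74 mM urea.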